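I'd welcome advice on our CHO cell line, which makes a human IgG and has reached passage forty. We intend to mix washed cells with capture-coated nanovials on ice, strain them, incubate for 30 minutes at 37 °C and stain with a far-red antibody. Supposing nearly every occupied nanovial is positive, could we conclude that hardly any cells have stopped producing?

Your producers and any non-producers would share a bath with surfaces that retain the product. A signal that leaves its source and lodges elsewhere makes sources seem more widespread than they are. In PET scans, radioactive metal escapes from dying injected cells and settles in bone, suggesting that the cells went there.

Your IgG could behave like that metal, with other cells' nanovials collecting it. You might then declare an unstable line stable. This transfer occurs with plasma cells despite ice, although for CHO cells it remains a suspicion.

Before drawing your conclusion, split a sample. Give half unconjugated soluble anti-human IgG, starting at 25 µg/mL, before it meets the nanovials. Wash the blocker out before warming. Include dye-labelled parental cells in both halves: if transfer is occurring, blocking should dim their nanovials while sparing the bright producers. Start with 30 minutes of capture, and extend it only after a time course, since saturation hides differences in output.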